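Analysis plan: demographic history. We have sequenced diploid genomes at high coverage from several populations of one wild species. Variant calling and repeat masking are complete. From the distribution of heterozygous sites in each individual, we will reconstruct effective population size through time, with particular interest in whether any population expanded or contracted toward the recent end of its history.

Our question concerns PSMC's youngest intervals, where splitting the first interval can remove a false peak in one genome yet create one in another. Every genome will therefore be run with `-p` set to `"4+25*2+4+6"` (unsplit), `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, with other settings fixed. We will overlay each individual's curves, then select and report the pattern that minimizes its extreme single-interval spikes, even if selections differ among individuals. Broad rises will not be penalized. Because smoothness does not establish accuracy, we will cross-check recent history with SMC++.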